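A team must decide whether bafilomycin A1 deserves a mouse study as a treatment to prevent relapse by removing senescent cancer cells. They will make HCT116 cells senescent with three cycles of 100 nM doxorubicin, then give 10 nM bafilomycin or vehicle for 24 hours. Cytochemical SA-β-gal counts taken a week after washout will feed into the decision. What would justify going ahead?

1. Most people would first advance the drug if blue cells vanished. Why is that unsound?

This pulse nearly abolishes staining while enlarged, polyploid cells persist, with raised p21, IL-8 and VEGF. The cultures still regrow after a delay and can form tumors in immunodeficient mice.

2. What should the team measure?

They should compare pulsed and unpulsed cultures at washout and seven days later for staining, cell number, size and EdU uptake, adding propidium iodide flow cytometry for DNA content. If large, arrested cells remain unstained, they should try counting those that are enlarged, p21-positive and EdU-negative, with cutoffs from untreated cells.

3. Is that certain to identify the senescent cells?

No. The combined score's accuracy has yet to be established, and some polyploid cells divide. The comparison does show whether large, arrested cells remain. If they disappear, the team should investigate death or escape before proceeding. If they persist unstained while unpulsed cells stay blue, the team should drop the staining requirement and refuse to justify the mouse study on lost color.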